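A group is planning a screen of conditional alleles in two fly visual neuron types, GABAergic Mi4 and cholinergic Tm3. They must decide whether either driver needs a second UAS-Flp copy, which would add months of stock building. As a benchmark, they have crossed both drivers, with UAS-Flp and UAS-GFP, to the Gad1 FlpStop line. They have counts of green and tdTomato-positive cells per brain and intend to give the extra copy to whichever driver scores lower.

A red cell needs both inversion and reporter expression. Thus, red fraction = inverted fraction × probability that an inverted cassette is expressed.

Comparing drivers assumes that the last factor is equal. However, reporters apparently can be silenced along with their host gene, so for Gad1 it could be high in Mi4 and zero in Tm3. The counts therefore cannot justify extra Flp.

Benchmark each driver with a locus its cells express, such as ChAT for Tm3. Test any dark allele with nSyb-GAL4 and UAS-Flp before doubting it. Silencing is unproven, but orientation-specific PCR on sorted cells checks inversion directly.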